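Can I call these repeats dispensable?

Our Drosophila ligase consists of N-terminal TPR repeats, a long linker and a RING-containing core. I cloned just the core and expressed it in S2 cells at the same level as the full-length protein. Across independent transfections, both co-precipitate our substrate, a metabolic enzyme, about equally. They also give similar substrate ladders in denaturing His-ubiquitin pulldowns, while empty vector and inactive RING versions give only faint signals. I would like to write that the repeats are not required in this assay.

Your core still binds and modifies the substrate at matched expression, and that supports the sentence you want to write.

Large truncations cause trouble when they lose activity. The loss gets blamed on the missing domain, although the linker removed with it may be responsible. An inactive point mutant can mislead similarly if the damaged domain hampers the remaining protein. In those cases, you would delete only the domain and retain the linker before deciding.

You have no loss to explain. The repeats are absent and the enzyme works, so an additional construct with the linker restored is unnecessary for this claim. Your inactive RING and vector controls also show that endogenous ligases alone do not account for the ladder.

Present the inputs, the binding blot and the ubiquitin pulldown together, and state that the repeats are dispensable for binding and ubiquitylating this substrate when the ligase is overexpressed in S2 cells. Keep that qualification, since they could still matter at native levels or for other substrates.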